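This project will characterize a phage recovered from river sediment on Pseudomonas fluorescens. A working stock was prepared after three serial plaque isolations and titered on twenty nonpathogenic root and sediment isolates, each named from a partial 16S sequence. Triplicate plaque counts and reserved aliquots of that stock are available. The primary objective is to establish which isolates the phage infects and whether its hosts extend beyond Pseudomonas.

Scoring hosts directly from the counts could report two narrow ranges as one broad range. Serial plaque isolation does not guarantee a single phage, and all three replicates would share any companion. We will therefore attribute results to the working stock until the following checks are complete.

Genome content. We will first sequence a reserved aliquot and assemble it de novo. No well-covered contig will be discarded unexamined. Questionable regions will be checked against spanning reads, and mixed bases will be investigated as possible evidence of closely related phages.

Particle types. Capsid dimensions and total tail lengths will be recorded from electron micrographs of many intact particles. Distributions will be inspected for separate groups before means are calculated. Sheath contraction alone will not define a group.

Genome assignment. If two genomes and two particle types emerge, we will identify their tape measure genes and test whether tail length 1 / tail length 2 approximates gene length 1 / gene length 2. Because the proportionality is rough, assignments will be labeled provisional. None will be made for tailless particles or where the tail difference does not clearly exceed the scatter.

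Plaque and host identity. Plaques from each susceptible isolate will undergo PCR specific to each genome, with that isolate's uninfected lawn as the control. Hosts will be identified more fully before any claim across genera, since partial 16S matches can be ambiguous.

Decision rules. We will report a single phage's host range if we find one genome, one particle type and that genome in plaques on every host, noting that rare contaminants may go undetected. If we find a mixture, we will attempt separation on different hosts and repeat both verification and phenotyping. This includes any lysogeny test, whose result a lytic companion could obscure. If the checks cannot be completed, we will list the isolates on which the lysate plaqued and state that its purity lacks independent confirmation.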